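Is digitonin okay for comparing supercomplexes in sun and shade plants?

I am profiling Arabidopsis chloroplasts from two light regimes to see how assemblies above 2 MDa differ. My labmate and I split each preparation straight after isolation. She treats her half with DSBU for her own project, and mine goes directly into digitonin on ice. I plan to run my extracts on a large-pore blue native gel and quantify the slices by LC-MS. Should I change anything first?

Chloroplasts become difficult to extract with digitonin when they are cross-linked before solubilization. That is when you would use 1% SDS and count on the links to keep large assemblies in one piece, as your labmate may need to do.

Your half never meets DSBU, so carry on as planned. SDS would simply take your unlinked supercomplexes apart. Use the same digitonin-to-chlorophyll ratio for both light regimes, clear the extracts, and run the gel cold with the normal Coomassie buffers. Then compare protein abundance profiles across the slices.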